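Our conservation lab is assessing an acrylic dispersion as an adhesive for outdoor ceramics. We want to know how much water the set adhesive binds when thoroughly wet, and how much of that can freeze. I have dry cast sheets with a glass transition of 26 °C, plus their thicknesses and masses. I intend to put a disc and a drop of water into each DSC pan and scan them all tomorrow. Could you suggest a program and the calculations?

Move your booking back a week and spend that time soaking the discs. Water added just before a run probably cannot penetrate far enough, even with repeated heating. You could underestimate bound water by up to half and miss its freezable portion entirely.

1. Record the dry masses of equally thick discs, then submerge them in plenty of deionized water at room temperature for seven days.
2. Weigh spare discs daily. If they keep gaining, label your results with the soak time.
3. Seal each wet disc in a hermetic pan. Loaded sample mass minus dry mass gives total water.
4. Heat, cool and reheat between −60 and 60 °C at 5 °C/min, and analyze the following cooling run.
5. Divide peak heats by a stated crystallization enthalpy to obtain free water (near −20 °C) and freezing bound water (−40 to −50 °C). Subtract free from total water for total bound water, and normalize to dry mass.

The seven-day recommendation rests on a few related acrylics, so check your adhesive by also scanning a disc soaked longer.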